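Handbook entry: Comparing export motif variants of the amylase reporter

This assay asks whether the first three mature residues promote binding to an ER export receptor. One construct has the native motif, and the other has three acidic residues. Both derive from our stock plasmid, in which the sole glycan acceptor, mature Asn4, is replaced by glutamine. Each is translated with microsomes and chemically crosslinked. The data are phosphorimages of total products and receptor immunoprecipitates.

Use the ordinary direct comparison for this pair.

1. Confirm the parent plasmid. With an intact sequon just after the cleavage site, intervening acidic residues can block glycosylation without affecting cleavage. The mutant then runs 2–3 kDa below wild type, which can be glycosylated despite its working motif. Here both constructs already lack the acceptor, so that difference cannot arise and glycosidase digestion would add nothing.
2. Compare aliquots with and without proteinase K, because only translocated, protected chains can reach the receptor's luminal side.
3. Run precursor made without membranes alongside. Cleavage should remove about 0.11 kDa per signal peptide residue, and it must occur to expose the mature end.
4. Divide each receptor crosslink signal by its protected, cleaved input to correct for unequal translation and import.
5. Attribute a reproducible decrease to the motif substitution, since the backgrounds match.

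Anyone restoring Asn4 should check the new pair against these glutamine versions and digest with Endo H. Glycan loss varies among acidic mutants and among labs, so it cannot be predicted.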